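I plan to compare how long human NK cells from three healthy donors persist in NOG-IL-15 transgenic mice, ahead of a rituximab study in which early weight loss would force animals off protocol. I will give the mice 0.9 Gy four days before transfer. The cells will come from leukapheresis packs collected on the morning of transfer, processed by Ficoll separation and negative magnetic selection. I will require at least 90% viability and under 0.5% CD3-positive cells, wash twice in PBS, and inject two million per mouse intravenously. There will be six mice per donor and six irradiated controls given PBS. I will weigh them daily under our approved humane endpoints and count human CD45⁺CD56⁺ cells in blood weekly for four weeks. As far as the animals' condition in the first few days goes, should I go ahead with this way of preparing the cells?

Anything in this preparation that made the mice ill within days would have to be either carried in with the cells or done by the cells themselves. On carryover, the packs are collected that morning and never frozen or cultured, so there is no DMSO, debris from thawing, culture serum or added cytokine to inject. Citrate, donor plasma and Ficoll should fall to trivial amounts through selection and two washes. Same-day processing also gives bacteria little time to grow.

Negative selection leaves the NK cells largely free of antibody and beads, so I have little reason to expect them to arrive activated. Clumps lodging in the lungs could cause immediate distress, but two million resting lymphocytes is a modest intravenous dose, and requiring 90% viability limits the free DNA that makes suspensions sticky.

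Residual T cells could cause graft-versus-host disease, particularly with human IL-15 to support them. My cutoff allows fewer than ten thousand per mouse, however, and so few would need weeks of expansion to do harm. That rules them out as a plausible cause of weight loss in the first few days. The NK cells should also expand gradually, and resting human NK cells are unlikely to mount an acute attack on mouse tissue. There is no rituximab or antibody-coated target in this experiment to trigger a burst of cytokines.

That leaves the irradiation. NOG mice are unusually radiosensitive because of the scid mutation, but 0.9 Gy is a low dose even for them. A small, passing dip in weight from irradiation and handling is possible, and I could be tempted to blame it on the cells. The six irradiated mice given PBS will show that background, while daily weighing under the approved endpoints should catch any animal that does unexpectedly badly.

I see no feature of the preparation that is likely to harm the animals early on, and I am fairly confident that recipients will track the controls over those first days. I will go ahead with it as written.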